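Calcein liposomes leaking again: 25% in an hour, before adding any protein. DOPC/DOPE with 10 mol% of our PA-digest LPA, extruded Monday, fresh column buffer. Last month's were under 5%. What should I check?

Check the LPA first, especially if it is a new batch. My best bet is phospholipase carried over from the digest. Venom PLA2 survives solvent extraction, and traces will hydrolyse your DOPC and DOPE. Next is leftover fatty acid or a wrong LPA concentration, either of which changes a bilayer already strained by DOPE. Bee venom digests may also contain monoglyceride, probably from contaminating phosphatase acting on the LPA.

Run Monday's liposomes and the LPA stock on TLC beside standards. LysoPC or lysoPE in the liposomes points to enzyme, while fatty acid or monoglyceride in the stock means incomplete cleanup. Those two crowd near the front, so separate them on a second plate in hexane/diethyl ether/acetic acid (60:40:1) and stain with primuline. Then make small batches with your LPA, purchased LPA and no LPA, preparing yours with and without 1 mM EDTA from hydration onwards. Protection by EDTA implicates PLA2 or stray divalent cations, though it will not repair existing damage.

If only your LPA leaks, repurify it on silica and requantify by phosphorus assay, using purchased material meanwhile.

If everything leaks, measure the osmolality of the new buffer against the calcein solution, which is quick enough to do straight away. Concentrated calcein brings a lot of counterions, so match the outside with NaCl or sucrose, and confirm the pH. If those match, try fresh DOPE and DOPC in case they have oxidised.

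If none of the fresh batches leaks, suspect storage, but retest after a few days because trace enzyme acts slowly. Run the column just before each assay.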